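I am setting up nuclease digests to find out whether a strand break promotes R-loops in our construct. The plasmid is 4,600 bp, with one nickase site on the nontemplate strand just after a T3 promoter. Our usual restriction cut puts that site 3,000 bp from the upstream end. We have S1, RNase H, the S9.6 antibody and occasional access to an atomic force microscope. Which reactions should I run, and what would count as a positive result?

The usual criterion, that RNase H abolishes S1 sensitivity, could make you reject real R-loops. A strand displaced from a nick often folds on itself and reanneals slowly or never. The RNA is then the template's only protection, and removing it lets S1 break the molecule.

1. Run a DNA folding prediction on the nontemplate strand downstream of the nick. Stronger folding makes a fork more plausible, although there is no established cutoff.
2. Verify near-complete nicking, for example by loss of the supercoiled form, and then linearize. Your cut gives well-separated arms of 3,000 and 1,600 bp.
3. Prepare nicked and unnicked DNA, each with and without transcription. Split each four ways, for no enzyme, S1, RNase H and both, making sixteen reactions.
4. Titrate S1 beforehand until it barely cuts nicked, untranscribed DNA, since it can cleave opposite a bare nick.
5. In the double digests, add the enzymes together to catch short-lived gaps. If you also digest sequentially, vary the delay and keep a simultaneous reaction for comparison.
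6. Run a native gel. Expect a sharp 3,000 bp band and a smear near 4,600 − 3,000 − h, where h is how far the hybrid extends past the nick. For 100–200 nucleotides, that is 1,400–1,500 bp.

A positive result is that pair appearing strongly only in nicked, transcribed DNA given both enzymes. Much DNA will remain full length. S1 alone should mainly remove the slow R-loop smear, and unnicked DNA should break very little.

Confirm hybrid removal through loss of the S9.6 supershift. Under the microscope, look for forks or blobs that survive RNase H only on nicked DNA. These do not imply failed digestion, nor would a vanished bisulfite footprint prove reannealing.

The evidence is qualitative and comes from one GC-skewed region in vitro. Hairpins are inferred and gap lifetimes are unknown, so let your controls decide whether your construct behaves this way.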